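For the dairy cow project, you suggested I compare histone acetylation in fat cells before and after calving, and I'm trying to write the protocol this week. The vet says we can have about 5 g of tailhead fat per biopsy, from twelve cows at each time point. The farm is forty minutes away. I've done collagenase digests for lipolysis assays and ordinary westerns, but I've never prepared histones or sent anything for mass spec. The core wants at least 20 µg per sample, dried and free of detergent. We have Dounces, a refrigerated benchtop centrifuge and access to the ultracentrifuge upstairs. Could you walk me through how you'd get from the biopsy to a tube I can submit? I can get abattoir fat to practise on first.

I would float the adipocytes and acid extract them directly, since isolating nuclei can lose histones you cannot spare. This suits human adipocytes, but bovine cells may differ, so confirm that 5 g abattoir portions give 20 µg.

Transport biopsies in warm buffer and digest as usual, keeping washes warm because bovine fat solidifies. Include 5 mM sodium butyrate in the washes to preserve acetylation.

Drain the cells, add 0.33 M sulfuric acid (try one cell volume) and immediately give five Dounce strokes. Spin at 250 g for 10 minutes at room temperature and remove the fat. Resuspend the pellet in its supernatant, since both may contain histones, and rotate in a clean tube for two hours at 4°C. Ultracentrifuge at 100,000 g for an hour at 4°C and freeze the supernatant at −80°C. You need no detergent.

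Precipitate each cow's paired samples together in 25% TCA on ice overnight. Repeat the ultracentrifugation, then wash twice with cold acetone in compatible tubes, respinning at 16,000 g for 10 minutes each time. Air dry and dissolve in 50 µL of water, rinsing the walls, where histones cling.

Quantify by BCA, check 2 µg on a 15% gel and dry the rest in the core's SpeedVac. Confirm that they handle propionylation and that 20 µg means total protein, as some will be nonhistone.

If yields fall short, check recovery by blotting equal cell equivalents of cells and extract for H3, adjust the acid volume, and ask whether they accept 10 µg. Whole tissue may yield more, but includes other cell types and needs its own trial.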